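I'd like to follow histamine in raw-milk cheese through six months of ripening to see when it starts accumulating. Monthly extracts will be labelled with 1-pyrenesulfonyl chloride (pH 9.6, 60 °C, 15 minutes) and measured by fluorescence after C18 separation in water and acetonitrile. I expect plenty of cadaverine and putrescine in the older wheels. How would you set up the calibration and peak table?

Give histamine three entries in the table, and give cadaverine and putrescine one apiece. Histamine emerges at three well-spaced retention times with this procedure even when labelling is complete. Keeping the tallest peak and calling the others by-products would misidentify real analyte.

1. Prepare individual amine standards, with a low and a high histamine level, plus a reagent blank. Excite at 350 nm and collect at 486 nm throughout the gradient. Look closely, since pure histamine's entire response is only around a sixth of putrescine's.

2. Select signals that rise with the histamine level and don't occur in the blank. Use mass spectrometry to verify that each is doubly labelled histamine, with [M+H]+ at m/z 640–641.

3. Put most of your development effort into the cadaverine region. A 25-minute ramp from 40 to 80% acetonitrile spreads histamine over some eight minutes, with its last peak roughly half a minute behind cadaverine. Aim for resolution of 1.5 or better, and inspect an aged cheese extract, where overlap could mimic histamine accumulation.

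4. Calculate A = A1 + A2 + A3 for standards and cheese. This sum gives a straight calibration line, though its superiority to one peak is unproven. Check your line and your replicate injections, which should vary by about 4% RSD.

5. Spike young and aged cheese, and compare each peak's fraction of A with that in standards. Changing fractions could distort A if the forms fluoresce unequally. Compare calibration slopes too, and use standard addition if the cheese changes them.

Why would one amine give three peaks? The likely cause is tautomerism in histamine's imidazole ring, producing labelled isomers that the column separates. Their matching masses and fluorescence spectra fit that explanation without proving it.

You can proceed without settling the mechanism. Clear the last peak from cadaverine and build the ripening curve from the three-peak sum.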